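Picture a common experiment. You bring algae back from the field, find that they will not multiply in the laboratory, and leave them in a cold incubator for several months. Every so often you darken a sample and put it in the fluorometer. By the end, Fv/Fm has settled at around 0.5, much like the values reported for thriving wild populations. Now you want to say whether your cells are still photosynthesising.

Run a rapid light curve before you answer. Raise irradiance, E, in 20-second steps to a level that saturates fresh cells. At each step, record fluorescence F and its pulse-induced maximum Fm′. Relative electron transport is 0.5 × E × (Fm′ − F)/Fm′. Call the cells active only if that transport is measurable.

Why bother? Fv/Fm describes the potential efficiency of whatever photosystem II still fluoresces, so it can stay near 0.5 when sustained electron flow is undetectable. Without the curve, you may report only that variable fluorescence persists.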